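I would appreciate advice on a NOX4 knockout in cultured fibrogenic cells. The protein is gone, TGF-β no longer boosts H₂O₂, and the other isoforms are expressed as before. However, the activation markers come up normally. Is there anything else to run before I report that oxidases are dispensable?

Yes, check whether peroxide actually fell. Express untreated and stimulated output from both genotypes as H₂O₂ / (mg protein × hours), without normalising to vehicle. Your knockout may have a raised baseline maintained by NOX1. Measure partner subunits too, especially p22phox, which can increase while NOX1 expression stays level. Then apply NOX1 siRNA to the knockout and see whether H₂O₂ and marker induction both drop. Experience varies between labs, so confirm this in your cells. Consider oxidases dispensable only if activation persists with output clearly suppressed.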